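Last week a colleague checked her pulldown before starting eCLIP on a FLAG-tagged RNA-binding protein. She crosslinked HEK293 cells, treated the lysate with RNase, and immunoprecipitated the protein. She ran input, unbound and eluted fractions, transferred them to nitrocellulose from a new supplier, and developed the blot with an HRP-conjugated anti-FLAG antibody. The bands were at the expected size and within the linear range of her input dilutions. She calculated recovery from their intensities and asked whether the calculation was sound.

The usual approach reads membrane signal as recovered material, and it has a flaw when the label is on RNA. Some nitrocellulose products retain RNA that was never crosslinked, so an RNA image can overstate the amount of complex. With that readout, a new supplier would call for matched crosslinked and non-crosslinked lanes on both products.

Her signal, however, comes from an anti-FLAG antibody. It reports the tagged protein, and any free RNA lodged in the membrane is invisible to it. Her ordinary western blot analysis is therefore appropriate, and she needs no extra control or deduction for retained RNA.

She should keep the standard calculation. Subtract local background from each band, then divide its intensity by the fraction of that sample loaded on the gel. Recovery is the scaled eluate value divided by the scaled input value. The unbound fraction, scaled in the same way, shows how much protein escaped capture. Her dilutions already establish that the measurements are in the linear range, so she can record the result as protein recovery and proceed.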